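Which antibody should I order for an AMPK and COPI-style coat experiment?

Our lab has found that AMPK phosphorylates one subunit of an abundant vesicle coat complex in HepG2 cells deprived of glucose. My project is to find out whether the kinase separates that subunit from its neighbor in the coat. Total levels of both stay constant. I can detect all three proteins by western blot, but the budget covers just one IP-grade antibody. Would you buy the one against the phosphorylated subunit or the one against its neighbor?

I would buy one against total AMPKα, then measure the neighbor-to-substrate ratio in whatever comes down with it.

Either coat antibody gathers complexes regardless of whether AMPK is working on them. Imagine a thousand complexes, ten attached to the kinase, and five of those missing the neighbor. A coat IP asks you to distinguish 995 from 1,000. A kinase IP asks you to distinguish five from ten, which a western can do.

Here is how to set it up:

1. Avoid phospho-AMPK antibodies, because you need comparable capture from fed and deprived cells.
2. Find a lysis buffer, containing phosphatase inhibitors, in which the substrate stays attached and clearly exceeds the IgG control. Some kinases let go too quickly for this to work.
3. Gauge the bound share as fractional substrate recovery over fractional AMPK recovery. Some is lost in the washes, so the true share will be higher.
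4. Do the IP from both conditions, expecting to need milligrams of lysate each. Probe for all three proteins, verify equal inputs, and give the eluates their own exposure.
5. Work out neighbor/substrate and substrate/AMPK. When only the former falls, the composition of the bound pool has shifted. When both coat proteins diminish together, AMPK is merely carrying fewer complexes.
6. Check whether inhibiting AMPK prevents the shift. If cells survive without the substrate, knock it out, which should eliminate an indirectly bound neighbor from the eluate.

A coat antibody would be the better purchase if you cared about the overall state of the coat, or expected separated subunits to pile up after AMPK leaves.

The evidence behind this strategy is thin and centers on Akt, so treat your pilot as the test of whether it transfers. Even a clear shift could reflect AMPK preferring lone substrate, and it won't tell you how much trafficking is affected.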